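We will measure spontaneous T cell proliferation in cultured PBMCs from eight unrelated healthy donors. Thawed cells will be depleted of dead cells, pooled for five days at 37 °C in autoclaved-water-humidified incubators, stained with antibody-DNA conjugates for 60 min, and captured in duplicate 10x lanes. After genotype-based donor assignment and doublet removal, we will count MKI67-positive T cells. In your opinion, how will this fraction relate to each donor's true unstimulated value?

The deciding step is the five days that the donors' cells spend together. Unrelated people almost always differ at HLA loci, and roughly 1 to 10% of a person's T cells can recognise another individual's HLA molecules. PBMCs also contain monocytes, dendritic cells and B cells that present those molecules and provide costimulation. The pooled culture is therefore an eight-way mixed lymphocyte reaction, with each donor's cells responding to seven others.

Could that response be small enough to ignore? Pooling for only the 60-minute stain would be harmless for this readout, because resting T cells need well over a day to become appreciably MKI67-positive. Five days, however, is a standard time for measuring alloreactive proliferation. Unstimulated healthy T cells are typically around 1% positive or less, so even a small responding population, dividing several times, would swamp the baseline. Released IL-2 and other cytokines may recruit bystanders too. Thawing can weaken antigen presentation, but thawed PBMCs still mount strong mixed lymphocyte reactions.

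Genotype assignment and doublet removal cannot correct this, since the responding cells are real single cells with correctly assigned donors. Duplicate lanes will simply agree on the inflated value. Incomplete detection of MKI67 transcripts will lower the count somewhat, but is unlikely to offset the stimulation.

The measured fraction will substantially overestimate each donor's unstimulated value, probably by severalfold to more than tenfold, with a rough expectation of several percent to tens of percent positive. The excess will depend on each donor's HLA mismatches and T cell repertoire, so neither a common correction factor nor the donor ranking can be trusted. Each donor should be cultured separately for the five days, with cells pooled cold only for staining and capture. A freshly thawed aliquot would provide the baseline before culture.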